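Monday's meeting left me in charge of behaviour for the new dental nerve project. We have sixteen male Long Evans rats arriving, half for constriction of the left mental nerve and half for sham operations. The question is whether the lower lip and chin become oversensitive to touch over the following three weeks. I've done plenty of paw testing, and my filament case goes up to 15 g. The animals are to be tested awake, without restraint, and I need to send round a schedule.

My filament case won't do. A rat will investigate anything approaching its face, so I need to occupy it with food, and thresholds during eating average something like 16–32 g. I'd be recording my own ceiling much of the time. I'll put together 1.6, 2, 4, 8, 15, 26, 33 and 40 g.

The schedule needs about 12 days of training, until each rat rears and nibbles a sweet biscuit steadily from my fingers with its chin exposed. If it snatches, the biscuit goes away immediately, since I could mistake snatching for withdrawal. A timid rat can have its cagemate nearby. I might lose one that won't take food or always reacts to the lightest filament. Then come three baselines, which will show whether the range fits our animals. That matters because this approach rests on one laboratory's experience.

I need approval for overnight fasting. I'll test in the home cage next morning, feed afterwards, keep the fast and biscuit identical throughout, and leave out the day after surgery.

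I'll begin at 8 g, perpendicular to the skin and away from the midline, pressing until it just bends. A flinch or quick retreat means I go down a filament. No response, or a slow turn and sniff, means I go up. I'll repeat anything doubtful and collect six responses around threshold per side, flagging complete nonresponse as 40 g. The threshold in grams is 10^(X + 0.20k), where X is log10 of my last force and k is Dixon's value for the pattern.

I mustn't simply subtract left from right. The uninjured side's threshold can about double, creating a convincing gap although the injured side hasn't changed. Each side gets compared with its own baseline and the shams.

There may be no mechanical effect at all. I'll also time a minute's grooming after an ethyl chloride swab in fed, resting rats, more often than weekly, because cold sensitivity can be brief.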